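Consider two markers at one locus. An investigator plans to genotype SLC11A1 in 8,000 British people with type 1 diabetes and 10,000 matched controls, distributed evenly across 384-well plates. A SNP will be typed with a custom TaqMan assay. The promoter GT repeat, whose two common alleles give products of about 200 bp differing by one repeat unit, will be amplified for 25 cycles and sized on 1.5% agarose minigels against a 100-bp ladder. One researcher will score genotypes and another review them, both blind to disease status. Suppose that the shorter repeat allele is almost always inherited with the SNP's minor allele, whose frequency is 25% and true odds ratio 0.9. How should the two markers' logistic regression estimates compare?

If both markers were typed accurately, your tight linkage would make their estimates nearly identical, so the question is whether each assay can see its alleles. TaqMan should manage well. With 16,000 case and 20,000 control chromosomes and a 25% allele frequency, the standard error of the log odds ratio is roughly 0.025, against an effect of about 0.105.

The repeat is harder. One GT unit is 2 bp, or 1% of your product. On a 1.5% agarose minigel, the 200 and 300 bp ladder bands might lie roughly 5 to 8 mm apart, which puts your two alleles about 0.1 to 0.2 mm apart. Each band will be around a millimetre thick, and lane-to-lane distortion will also exceed the separation. You would need roughly ten times better resolution. Both homozygotes and the heterozygote will therefore look like a single band at about 200 bp.

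PCR stutter adds products one repeat shorter, but at 25 cycles it would be manageable on a suitable platform, and here it simply disappears into the same band. Blinded review keeps scoring errors unrelated to disease, but cannot recover information the gel never held, and neither can 18,000 samples.

You should expect the SNP to give an odds ratio near 0.90 per minor allele, with a 95% interval of roughly 0.86 to 0.94, while the repeat will fail to reproduce it. If everyone is scored as the same homozygote, its coefficient cannot be estimated at all. If the scorers force calls from slight band shifts, the odds ratio will sit near 1, and the repeat will appear only weakly linked to the SNP, if at all. That would say nothing about which variant matters. Use a fluorescent primer and capillary electrophoresis with an internal size standard and sequenced controls, after which both markers should give about 0.9.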